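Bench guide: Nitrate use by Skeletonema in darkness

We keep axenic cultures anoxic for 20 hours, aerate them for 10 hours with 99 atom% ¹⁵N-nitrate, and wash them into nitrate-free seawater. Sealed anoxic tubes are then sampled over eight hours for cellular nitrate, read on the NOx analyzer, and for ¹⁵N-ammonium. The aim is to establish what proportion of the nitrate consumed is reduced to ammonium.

1. Freeze and thaw three washed time-zero samples repeatedly to extract their nitrate. Old nitrate can persist through starvation, leaving only about half labeled.
2. Determine f = ¹⁵N-nitrate / total nitrate for every batch, using isotope analysis, because the NOx analyzer cannot distinguish isotopes.
3. Compute yield = excess ¹⁵N-ammonium gained / (f × cellular nitrate consumed). Using the bottle's enrichment would overlook ammonium made from old nitrate.
4. Confirm that no external nitrate is taken up, since f must remain steady.
5. Interpret any deficit last, because an uncorrected one may simply be unlabeled ammonium.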